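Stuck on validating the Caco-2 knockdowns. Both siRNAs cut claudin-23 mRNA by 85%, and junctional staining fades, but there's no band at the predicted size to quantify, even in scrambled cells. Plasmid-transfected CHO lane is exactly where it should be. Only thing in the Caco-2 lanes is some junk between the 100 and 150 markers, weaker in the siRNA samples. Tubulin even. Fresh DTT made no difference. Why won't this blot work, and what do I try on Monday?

Your blot is probably already working, because that junk is most likely claudin-23. It falls with both siRNAs, alongside the mRNA and staining. In human colonic cells, endogenous claudin-23 can run near 130 kDa rather than 32, probably as an SDS-resistant oligomer or complex, although its composition is uncertain. Your CHO lane shows that the antibody recognises the protein, but not where it will run in Caco-2, where claudins assemble at junctions. The DTT result argues against disulfides. Heat-induced aggregation is the next candidate, followed by monomer being lost in the pellet.

On Monday, first quantify the high band against tubulin on your existing unsaturated images to see how well it tracks the knockdown. Then repeat with scrambled and both siRNAs at matched confluence and days in culture, since claudin-23 rises with differentiation. Run them beside your old lysate and the CHO control on a gradient gel, transfer the whole thing, wells included, and probe it uncut.

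If you also want to know why it runs high, lyse cells directly in 2% SDS buffer and shear the DNA. Split each sample into 30 minutes at room temperature, 10 minutes at 70°C, 5 minutes at 95°C, and 30 minutes at room temperature with 6 to 8 M urea. Monomer appearing only without heat points to aggregation, while monomer released by urea or stronger heating suggests a complex. If it appears in all the new samples, extraction was the problem.

You don't need a monomer to validate the knockdown. If the high band reproducibly falls with both siRNAs, report it at its observed size, with your lysis, reduction and heating conditions. If it tracks poorly, check its identity with a second antibody, a knockout or mass spectrometry of the gel slice. Two siRNAs with qPCR and quantified staining already make a reasonable validation.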